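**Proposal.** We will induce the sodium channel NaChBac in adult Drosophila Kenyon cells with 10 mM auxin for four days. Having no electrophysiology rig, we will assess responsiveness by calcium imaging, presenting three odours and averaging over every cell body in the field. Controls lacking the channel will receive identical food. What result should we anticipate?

**Review.** Calcium stands in for firing here, and a proxy can stay high when something else feeds it. Gently opened, non-replicating virus particles, for instance, make DNA without their usual stabiliser, possibly because residual membrane substitutes.

Such masking needs a second source strong enough to maintain the signal where you measure it. Kenyon cell axons and dendrites probably have one, since their responses return to normal after four days of NaChBac while spiking stays nearly abolished. But you are measuring cell bodies, where that recovery doesn't occur.

Expect smaller responses than in controls, consistent with suppression, despite the channel's reputation as an activator. This is the appropriate readout when patching is unavailable. Go ahead on day four, averaging the fractional fluorescence change over all cell bodies as proposed.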